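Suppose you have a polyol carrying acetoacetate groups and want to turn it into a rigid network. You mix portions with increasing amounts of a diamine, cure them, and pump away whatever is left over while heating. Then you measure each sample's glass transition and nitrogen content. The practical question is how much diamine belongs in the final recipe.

Most of us would say that too much does no harm. With a long diamine, that is reasonable: as the surplus evaporates, exchange converts dangling amines into bridges, and Tg settles on a plateau.

But ask what else a dangling end can reach. Count the atoms between the nitrogens and add three. That is the size of the ring it would make by attacking its own enamine. For 1,3-diaminopropane you get six, a very comfortable size. This cyclic aminal spends an acetoacetate without making a crosslink, and heat and vacuum do not rescue it. So Tg goes up, turns over near stoichiometry, and comes down. Elemental analysis won't warn you, because it counts nitrogen in rings and bridges alike.

Choose a longer spacer when you can. Otherwise, begin at 1.0–1.2 amine groups per acetoacetate and take small steps up to 2.5 to find the summit, with a long diamine for comparison. The ring is our best explanation, though the evidence is indirect, so test your network by swelling it or measuring its rubbery modulus.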